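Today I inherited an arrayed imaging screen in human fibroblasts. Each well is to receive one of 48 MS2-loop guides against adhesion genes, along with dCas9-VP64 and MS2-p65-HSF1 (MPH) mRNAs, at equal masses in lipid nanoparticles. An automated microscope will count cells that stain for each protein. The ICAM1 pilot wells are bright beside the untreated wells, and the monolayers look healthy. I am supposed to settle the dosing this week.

Normally I would dilute the whole mixture and score wells against untreated cells, but that preserves a large MPH excess and counts its effects as hits. Too much MPH can drive a promoter regardless of the guide, so bright, healthy pilot wells do not validate anything.

The ratio has to come first. I will centre a setup plate on 0.8 parts dCas9-VP64, 0.00625 parts MPH and 1 part guide by mass, with each RNA in its own particles. Per 100,000 cells, dCas9-VP64 stays at 80 ng and guide at 100 ng, while MPH takes values of 100, 25, 6, 2, 0.6, 0.1 and 0 ng. Neighbouring rows get a targeting guide, validated if possible, or a scrambled MS2-loop guide.

I will keep the smallest MPH amount at which the gap in percentage stained is almost greatest and the scrambled row resembles untreated cells. Combined particles then need a total-dose series with that same control. Promoters may differ in susceptibility, so I must repeat the titration for each gene before judging its guides.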